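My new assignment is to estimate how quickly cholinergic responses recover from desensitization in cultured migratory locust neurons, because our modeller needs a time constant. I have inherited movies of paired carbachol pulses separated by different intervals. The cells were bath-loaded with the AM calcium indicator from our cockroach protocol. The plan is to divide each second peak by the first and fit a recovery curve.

I cannot fit anything until I trust the dye. These neurons rapidly sequester and extrude several AM indicators, which would shrink second peaks and imitate lingering desensitization. Detrending would not repair that.

I will load new dishes with 8 µM Cal-520 AM for 90 minutes at 30 °C. Since the reported failures are only qualitative, I will pilot our cockroach dye too. Separate dishes will get 5 µM calcimycin early or late. This ionophore bypasses receptors, so weak or declining responses implicate the indicator. I will fit recovery only with a dye that responds strongly across my longest interval.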